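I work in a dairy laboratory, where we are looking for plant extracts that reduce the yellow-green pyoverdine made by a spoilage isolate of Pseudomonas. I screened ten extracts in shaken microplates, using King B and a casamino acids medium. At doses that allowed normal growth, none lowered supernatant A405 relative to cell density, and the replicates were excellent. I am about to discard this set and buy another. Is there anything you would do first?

Keep the extracts and give all ten a run in flasks. Poor oxygen supply in wells may restrain pigment production enough to obscure a useful inhibitor, and your two media would share that weakness. This rests on slim evidence from P. aeruginosa, so your isolate needs its own comparison.

Use King B at 5 mL per 50 mL Erlenmeyer, shaking at roughly 180 rpm. The generous headspace and shallow liquid matter most. Add each extract at the highest dose you screened that spared growth. From the same starters, inoculate plates with identical medium, solvent and temperature. Include solvent controls and at least biological triplicates in both.

Harvest at matching growth phases. Plant extracts are often colored, so subtract extract-only blanks before dividing A405 by density. Express each result as a fraction of its own format's control, with a confidence interval. Also see whether the plate controls make less pigment per cell, which would point to a limiting format.

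Drop extracts whose intervals exclude a useful reduction in both vessels. For any that work only in flasks, record both outcomes and titrate them there, before testing them in the dairy product itself.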